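**Handout: What belongs to the signal?**

Seeing stained clumps in a flow chamber, you might decide that a mutant bacterium still makes some biofilm. Yet gentle flow leaves unattached cells lying on the surface, and they stain too. A stronger flush reveals which ones were really holding on.

A photosystem's spectrum can mislead similarly. Loose carotenoid accompanies the complex through purification, in amounts that differ between samples, and resembles a change in its built-in pigments. Another gentle density gradient helps to show which differences last.

Both methods add together what belongs to a structure and what merely lies against it.

**Exercise**

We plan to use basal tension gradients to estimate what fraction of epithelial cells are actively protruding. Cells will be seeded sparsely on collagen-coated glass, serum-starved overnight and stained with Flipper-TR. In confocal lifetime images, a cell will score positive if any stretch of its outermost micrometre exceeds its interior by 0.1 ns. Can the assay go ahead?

**Solution**

The adhered basal membrane corresponds to the biofilm or the photosystem. The free upper membrane corresponds to the loose cells or pigment, because the optical section takes in both membranes at the outline. On glass, free membrane reads about 0.25 ns higher, a fact that no analogy could supply. Resting cells could thus pass the threshold, inflating the protruding fraction.

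Revise the score. The outer 1–2 µm reads high even when an edge retracts or actin is arrested, probably through this mixing. Protrusion is distinguished by a roughly linear fall extending 10 µm or more inward. Since no wash can remove the upper membrane, exclude the rim during analysis. Bin by distance in 0.5 µm steps, omit the first 2–3 µm, and fit out to 10–12 µm. Set the slope threshold using actin-arrested cells, which should give values near zero, and check positive calls against movies of edge motion.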